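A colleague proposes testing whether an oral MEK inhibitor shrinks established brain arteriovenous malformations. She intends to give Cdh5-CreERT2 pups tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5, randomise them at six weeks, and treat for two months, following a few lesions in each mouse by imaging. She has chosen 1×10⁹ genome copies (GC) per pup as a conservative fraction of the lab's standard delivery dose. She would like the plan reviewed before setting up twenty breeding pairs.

The induction dose needs changing. Although 1×10⁹ GC looks conservative, it gives dozens of lesions and shortens survival. She risks losing animals before randomisation and during treatment, then comparing lesion sizes among whichever mice remain.

She should start at 3×10⁷ GC, which gives about two true malformations per brain at six weeks and allows survival to adulthood. Whether or not a special susceptibility of newborn endothelium explains that potency, the amount of mutant vector governs both burden and deaths.

Her lot may not match the nominal figure, so she should first inject one or two litters, record deaths and count lesions throughout the brain at P42. The target is most mice alive with one to three lesions. Too many lesions or early deaths call for about a threefold cut, and too few lesions for a similar increase.

Her trial ends at around fifteen weeks, well beyond the age to which that count applies, so untreated pilot mice should be followed that long. I recommend approving the 3×10⁷ GC pilot now and scaling up breeding once it passes.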